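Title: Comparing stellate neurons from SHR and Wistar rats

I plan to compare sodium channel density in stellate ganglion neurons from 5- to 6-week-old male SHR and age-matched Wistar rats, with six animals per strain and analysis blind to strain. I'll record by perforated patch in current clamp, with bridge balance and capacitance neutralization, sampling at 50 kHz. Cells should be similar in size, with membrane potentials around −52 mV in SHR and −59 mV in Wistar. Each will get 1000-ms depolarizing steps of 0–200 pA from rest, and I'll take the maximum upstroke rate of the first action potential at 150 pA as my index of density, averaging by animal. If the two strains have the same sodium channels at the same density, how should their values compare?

Let's start with what the upstroke measures. Maximum dV/dt is approximately the peak inward current divided by capacitance, so it reflects the density of channels available to open. We therefore need to ask whether starting 7 mV apart changes availability enough to matter.

Both resting potentials lie on the steep part of a typical sodium inactivation curve. If we take a rough midpoint of −60 mV and a slope factor of 7 mV, about 46% of channels are available at −59 mV and 24% at −52 mV. Even with a midpoint of −50 mV, we get 78% against 57%. SHR cells would thus start with about a quarter to a half fewer usable channels.

Could the approach to threshold erase that difference? With a capacitance of roughly 30 pF, 150 pA initially depolarizes the cell at about 5 mV per millisecond, so we reach threshold within several to perhaps ten milliseconds. Further fast inactivation may narrow the gap, but slow inactivation accumulated at rest will persist. Bridge balance and fast sampling simply record this difference accurately.

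So with identical channels at identical density, we should expect a lower maximum upstroke rate in SHR, by very roughly 15 to 40%, which would falsely suggest fewer channels. To compare density, we should use bias current to hold both strains at the same potential, ideally near −80 mV for several seconds, and then evoke spikes with brief pulses at matched latency. The values should then converge. Voltage-clamp sodium current per picofarad, after a hyperpolarizing prepulse, would provide a more direct check.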